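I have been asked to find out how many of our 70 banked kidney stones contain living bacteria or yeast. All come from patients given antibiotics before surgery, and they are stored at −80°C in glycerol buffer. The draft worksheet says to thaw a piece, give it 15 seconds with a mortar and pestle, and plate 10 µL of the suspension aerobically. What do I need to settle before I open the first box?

I should bead beat each piece instead, once for 15 seconds, in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline. The worksheet's quick grind would lose roughly one in four of the positives that beating finds.

Are those stones just too sparsely colonized to register? Some probably are, given that a single colony from 10 µL stands for 100 colony-forming units per mL. But grinding also misses stones that yield tens of thousands per mL after beating. I will rewrite that step before thawing anything.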